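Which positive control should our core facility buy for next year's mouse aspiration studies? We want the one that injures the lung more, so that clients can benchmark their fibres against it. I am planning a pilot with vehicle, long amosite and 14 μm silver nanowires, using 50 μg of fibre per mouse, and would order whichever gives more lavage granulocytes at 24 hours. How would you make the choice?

Best answer: Get blind lesion scores from unwashed lung before ordering. In a well-replicated pilot, lavage one lung per mouse and fix the other at the same 24 hours. Amosite causes worse lesions than those wires yet can return fewer granulocytes, so your rule risks selecting the less damaging fibre. Lavage collects only free airspace cells and misses tissue thickening. The asbestos lesions might consist largely of other cell types. If the two orders disagree, try giving clients each benchmark separately, and choose your injury control from the sections.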